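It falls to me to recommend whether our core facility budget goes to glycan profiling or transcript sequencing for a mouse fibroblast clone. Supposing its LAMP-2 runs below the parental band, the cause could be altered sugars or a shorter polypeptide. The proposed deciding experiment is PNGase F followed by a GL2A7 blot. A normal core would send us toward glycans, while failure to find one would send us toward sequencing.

The second half of that rule is unsafe. GL2A7 loses its signal in PNGase F-treated mouse fibroblast lysates even when LAMP-2 is normal, so we could pay for sequencing on the strength of a meaningless blank. Experience differs among laboratories, and I should establish ours using the parental cells.

I need parental lysate with and without enzyme, otherwise treated alike, blotted for both LAMP-2 and LAMP-1. C54H11 will do for the latter. Unless the mock is visible and LAMP-1 moves down, I have a technical fault to fix. If GL2A7 then shows a core, I can keep it. If its digested lane is the sole blank, I'll try an antibody validated on deglycosylated mouse LAMP-2. An isoform-matched tail antibody comes first, bearing in mind that a truncated protein might lack the tail.

Only visible bands should steer the money. Matching cores would favor N-glycan differences, while a smaller core would make sequencing worthwhile, though O-glycans could also contribute. I'll recommend holding both orders until I can compare a detectable core from each line.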